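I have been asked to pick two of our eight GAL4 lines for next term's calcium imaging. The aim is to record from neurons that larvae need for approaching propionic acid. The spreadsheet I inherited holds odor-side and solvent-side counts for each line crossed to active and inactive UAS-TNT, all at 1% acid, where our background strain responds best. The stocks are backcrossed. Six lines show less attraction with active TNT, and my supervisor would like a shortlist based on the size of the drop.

Larvae from the active UAS-TNT strain can be less attracted to an odor even when they carry no driver. Each drop in this spreadsheet could therefore be partly or wholly a strain effect, and we could spend a term imaging irrelevant cells. Backcrossing leaves the insertion in place, and a dose that is ample for wild type may be too weak for this strain. The evidence is narrow and gives me no standard correction, so I need my own measurement.

First, I will cross both TNT stocks to our background strain and repeat the driver crosses, giving four genotypes per candidate.

Next comes the step that matters most. I will try the three controls at several concentrations, including 1% and 5%, and take the lowest at which all show strong, comparable attraction. The 5% dose is only a starting guess, and if the controls are fine at 1%, I will stay there. I will settle this before testing any more silenced larvae.

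Then I will run the four genotypes together, aiming for 20 plates of 50 larvae apiece. Each plate's index is the odor count minus the solvent count, divided by their sum.

For each candidate, I will fit a two-way ANOVA for driver presence and TNT form. A line qualifies only if post-hoc tests place its silenced larvae below both its inactive partner and active TNT alone. I will rank qualifiers by (driver with active − driver with inactive) − (active alone − inactive alone), most negative first, with confidence intervals.

Finally, I will check that an unrelated driver with active TNT leaves attraction intact, and seek confirmation from a receptor mutant if one exists.

We should image with the validated dose in mind, since another concentration may recruit other pathways. Today I can report six genotype differences, but the shortlist has to wait for the crosses.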